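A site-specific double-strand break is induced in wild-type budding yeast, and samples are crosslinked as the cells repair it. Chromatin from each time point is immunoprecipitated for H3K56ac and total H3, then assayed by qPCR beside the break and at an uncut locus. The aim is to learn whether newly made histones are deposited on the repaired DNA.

Let A be the amount of acetylated H3 at the site, D its deposition rate, k the deacetylation rate constant and e the exchange rate constant. In a simple model:

dA/dt = D − (k + e)A

When removal is fast, A stays near D/(k + e), which can be tiny despite substantial deposition. Sirtuins appear to make k that large at a repaired break, even with the checkpoint active, so H3K56ac per H3 stays roughly flat.

To see D, reduce k. Run parallel cultures with and without the sirtuin inhibitor nicotinamide at 25 mM, present from before reassembly through the last sample. Deposition ends while other losses continue, so even the treated signal fades. Measure cutting and repair in both cultures, and sample closely as the product appears.

Calculate R = (H3K56ac IP/input)/(H3 IP/input), divide by the uncut starting value, and plot each locus separately. Expect a brief rise at the break only with nicotinamide, with no comparable rise at the control. Fast removal is inferred from this inhibitor effect, and k itself has not been established.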